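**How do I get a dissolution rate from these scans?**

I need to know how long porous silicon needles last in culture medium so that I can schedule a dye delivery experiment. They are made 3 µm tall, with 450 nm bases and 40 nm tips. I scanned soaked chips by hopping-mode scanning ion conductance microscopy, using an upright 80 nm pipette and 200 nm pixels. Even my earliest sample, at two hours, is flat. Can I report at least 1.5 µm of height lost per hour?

**Best answer**

Rescan with the pipette tilted, starting with an unsoaked chip, before you calculate any rate. Intact needles could give you the same flat images.

The instrument records a height only when the current falls to the setpoint. A wall almost parallel to the pipette hardly restricts that current, so the pipette can travel down beside a needle and stop at the chip. The familiar expectation of a widened, full-height peak assumes that the needle stops it.

1. Estimate the wall angle from vertical as arctan[(base width − tip width)/(2H)], where H is height. Yours is arctan(410/6000), or about 4°. Your tips are also narrower than the aperture and far smaller than a pixel, so expect little signal. Smaller pixels would sample the tips better without making the walls easier to sense.
2. Tilt both the pipette and its hopping axis so that the opening faces the walls more directly. Try θ = 35° above the chip.
3. Make the hops larger than H/sin θ, about 5.2 µm for an isolated needle. Expect a shadow of H/tan θ, about 4.3 µm, and turn the chip to see hidden faces. Both figures are planning estimates.
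4. The raw needles will resemble steps. Correct the slope and rotate into chip coordinates, using height = w sin θ + u cos θ. Here w points back along the pipette, and u is perpendicular to it and upward.
5. Compare shape and spacing with electron micrographs. Measure noise on a calibration grid at 35°, since tilting can raise it and obscure small height losses.

Then fit the corrected heights against soaking time.

Evidence for this disappearance is limited, with no established critical angle, and sideways contact remains possible. Test your aperture, setpoint and pixel size on a verified array, and inspect it for damage afterward.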